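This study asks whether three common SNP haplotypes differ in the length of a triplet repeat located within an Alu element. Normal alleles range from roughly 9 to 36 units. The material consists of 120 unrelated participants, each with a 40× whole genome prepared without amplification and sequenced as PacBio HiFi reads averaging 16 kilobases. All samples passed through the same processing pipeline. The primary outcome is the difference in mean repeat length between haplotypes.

Repeat lengths will be called directly from the existing genomes. Alu-embedded repeats become hard to size when reads are around 150 bases long, because few reads cross a longer allele with enough flank to be placed. Such data would justify new long-read amplicon sequencing for every participant. Here the reads average 16 kilobases. Nearly every read touching the repeat will cross it and extend into unique sequence, giving close to 20 spanning reads per allele throughout the size range. No additional sequencing is needed.

1. Reads will be aligned to GRCh38 with pbmm2. Sample identity, contamination and local coverage will receive routine checks.

2. Both alleles will be genotyped with TRGT, using a single software version and one definition of the repeat boundaries.

3. Calls will be filtered on read support using thresholds fixed before any haplotype comparison. Exclusions will be tabulated, and read plots will be reviewed for outlying calls.

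4. Nearby SNPs will be called and phased from the same reads. Each repeat allele will be assigned to a haplotype through reads that cover both the repeat and informative SNPs. Alleles that cannot be assigned will be listed separately.

5. The number of chromosomes and the mean, median and range of repeat length will be reported for each haplotype.

6. Length will be regressed on haplotype, with ancestry principal components as covariates. Confidence intervals will come from bootstrapping participants, which keeps each person's two chromosomes together.

7. The three pairwise contrasts will be corrected for multiple testing by Holm's procedure. A sensitivity analysis will compare medians, since repeat lengths are often skewed.

Results will be presented as differences in HiFi-derived repeat units, together with the repeat coordinates and software versions needed to reproduce them.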